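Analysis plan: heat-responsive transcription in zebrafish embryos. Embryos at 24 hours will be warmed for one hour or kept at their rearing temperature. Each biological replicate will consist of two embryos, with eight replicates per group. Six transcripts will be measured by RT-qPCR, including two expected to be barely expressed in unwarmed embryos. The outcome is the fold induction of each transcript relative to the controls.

Residual genomic DNA could raise baselines and understate induction. We will extract with RNeasy Plus Micro, whose DNA-binding column removes nearly all of it at this input. RNAqueous Micro's DNase can leave more, sometimes persisting after redigestion. Because evidence for this ranking is limited, we will test 2 ng of RNA by qPCR without reverse transcription, alongside no-template controls. Targets will be a reference gene amplifiable from genomic DNA and a more sensitive multicopy repeat. Weak repeat signal alone will be accepted. Reference gene amplification will trigger heat-labile DNase treatment and retesting.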